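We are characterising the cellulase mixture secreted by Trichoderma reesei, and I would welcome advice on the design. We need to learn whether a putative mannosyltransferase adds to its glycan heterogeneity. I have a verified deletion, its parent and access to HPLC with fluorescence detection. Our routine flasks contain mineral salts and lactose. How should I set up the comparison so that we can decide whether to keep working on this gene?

The usual choice would be your defined medium, because it adds no foreign glycans. Its flaw is that the parent may leave the pathway idle there, so the deletion has nothing to remove. Och1 in *Aspergillus fumigatus* behaves this way, giving detectable products in Sabouraud broth and none in minimal medium. That evidence is narrow and the trigger unknown, so you must find suitable conditions for *Trichoderma* yourself.

1. Put most of your effort into comparing media. Run all strains in your lactose medium, Sabouraud and a complex medium that supports cellulase production. Sabouraud contains 40 g glucose, 5 g peptone and 5 g pancreatic casein digest per litre, adjusted to pH 5.6. Its glucose represses cellulases, so compare strains within each medium. Start with your normal temperature and harvest time.
2. Reintroduce the gene into the mutant under a constitutive promoter. This shows what the enzyme can do without its normal induction, though it may overstate the natural contribution.
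3. Make each medium once, divide it among the strains and leave one portion uninoculated. Take that portion through the entire analysis. Ingredient glycans should turn up there and in the mutant.
4. Release and label N-glycans from the whole secreted protein pool. A single cellulase that fails to shift on a gel cannot exclude an effect.
5. Calibrate with Man5GlcNAc2 to Man9GlcNAc2, and extend the gradient to catch much larger species.
6. Attribute a peak to the enzyme only if parent and complemented strain contain it and mutant and blank do not. Follow up with mass spectrometry and mannosidases, because retention time cannot establish structure.

Keep the gene under consideration if only constitutive expression produces new peaks. That points to a working enzyme awaiting the right conditions, and more media are worth trying. Even if all three strains are indistinguishable, confirm expression and consider overlapping enzymes before dropping it.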